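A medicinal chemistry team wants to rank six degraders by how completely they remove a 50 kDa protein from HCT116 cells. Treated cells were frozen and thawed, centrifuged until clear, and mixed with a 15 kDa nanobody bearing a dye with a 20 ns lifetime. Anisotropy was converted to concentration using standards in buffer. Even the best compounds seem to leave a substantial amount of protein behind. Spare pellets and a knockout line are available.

Nothing in this preparation removes soluble DNA and RNA, which the buffer standards lack.

With equal brightness in both states, a bound fraction f gives

r = (1 − f)r_free + f·r_bound.

Each endpoint obeys r = 0.4/(1 + τ/θ), where τ is the lifetime and θ is about 0.6 ns per kDa. This predicts 0.12 free and 0.26 bound. If nucleic acids lengthen the free probe's θ by half, target-free lysate reads 0.16. Buffer standards then imply

f = (0.16 − 0.12)/(0.26 − 0.12),

or roughly a quarter. Complete degradation would look incomplete. Subtraction corrects the zero but cannot recover the range, so remove the likely cause.

Lyse the spare pellets with 5 mM MgCl2 and no EDTA, digest with Benzonase for 90 minutes at 37 °C, and spin. Extend digestion until an irrelevant, identically labeled nanobody reads no lower, and confirm target integrity by immunoblot. A no-enzyme aliquot reveals the nuclease-sensitive background, although it cannot prove viscosity was responsible.

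Finally, subtract the control probe, calibrate below saturation in equally concentrated, digested knockout lysate, and rank compounds by 1 − treated/vehicle concentration.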